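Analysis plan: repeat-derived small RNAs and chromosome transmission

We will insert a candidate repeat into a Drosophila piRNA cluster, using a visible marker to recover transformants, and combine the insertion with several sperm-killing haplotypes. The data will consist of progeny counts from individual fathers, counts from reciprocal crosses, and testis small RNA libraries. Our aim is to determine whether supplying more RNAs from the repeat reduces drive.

The primary contrast will be marker-free insertion versus parental chromosome in a matched background. Marked flies are secondary, because a strong marker promoter may leave cluster RNAs abundant but inactive. Support for such interference is limited, so we will check by scoring both alleles.

We will excise the loxP-flanked marker with Cre, breed Cre away, and verify marker loss and insert retention by PCR. Insert and host cluster RNAs will be quantified in every assayed genotype, with an unmarked empty insertion controlling for cluster disruption.

For at least ten fathers per genotype, transmission will be D/(D + wN), where D and N count driver and non-driver progeny and w is their ratio from heterozygous females. Each haplotype will be checked for RNA depletion against a non-driver of matching repeat copy number.

Corroboration will come from raising native-locus RNAs. Kipferl knockout, which also affects other repeats, qualifies as support only if replicated sequencing confirms increased target small RNAs in the assayed genotype's testes.

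No null will be interpreted before excision, or extended beyond the doses and haplotypes tested.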